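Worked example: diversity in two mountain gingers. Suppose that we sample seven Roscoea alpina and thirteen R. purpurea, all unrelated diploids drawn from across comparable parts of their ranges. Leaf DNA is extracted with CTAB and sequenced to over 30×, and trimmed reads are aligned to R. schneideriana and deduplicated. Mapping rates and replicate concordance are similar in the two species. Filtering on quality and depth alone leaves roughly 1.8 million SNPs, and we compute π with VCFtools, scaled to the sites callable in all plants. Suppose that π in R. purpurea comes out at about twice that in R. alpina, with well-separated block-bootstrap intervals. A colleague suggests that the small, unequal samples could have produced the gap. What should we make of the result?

My first question is whether π depends on sample size at all. It averages differences between pairs of sequences, so sampling fewer plants makes it noisier without shifting its expectation. A raw SNP count would grow with sample size, and a minor-allele-frequency filter could trim the two samples differently, but neither is involved here.

The estimator does assume something, though. It was built for randomly mating populations, in which an individual's two chromosome copies are independent draws. These gingers can self, and R. alpina is thought to do so heavily, so my seven plants might amount to only seven independent genomes. How much would that matter? Of the 91 pairs among fourteen copies, only seven fall within a plant. Even complete homozygosity would therefore lower π by just one part in thirteen, about 8%, whereas I would need 50% to explain the gap.

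I also wonder about the foreign reference, which could hide divergent alleles or collapse duplicated genes into false SNPs. To create a twofold difference, it would have to affect the species very unequally. Similar mapping rates, depth filtering and a shared set of callable sites make that unlikely.

I would therefore accept that R. purpurea has about twice the nucleotide diversity of R. alpina across the shared callable genome. The sample sizes do not explain it, and downsampling R. purpurea to seven plants should leave the ratio near two. More selfing in R. alpina is a plausible biological cause, although π alone cannot separate that from demographic history.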